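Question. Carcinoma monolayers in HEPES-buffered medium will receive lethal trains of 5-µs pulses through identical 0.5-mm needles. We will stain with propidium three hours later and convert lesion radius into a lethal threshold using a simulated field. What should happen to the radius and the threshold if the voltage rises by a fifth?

Model answer. A single reading can miss an effect that fades. The insecticide lotilaner, for example, can briefly boost a fly receptor's current, although later readings show only inhibition.

For lesions, fading needs time. By the next day they can shrink, probably through detachment and repopulation, inflating the threshold. Reports are mixed, so overnight protocols need checking. Three hours, however, falls within the 2–4 hour window, after resealing and before appreciable shrinkage. The needles are also suitable, since field-distorting bubbles call for a wider cathode at about 100 µs or longer.

Proceed as planned, measuring from the anode's centre. The radius should grow while the calculated threshold stays constant.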